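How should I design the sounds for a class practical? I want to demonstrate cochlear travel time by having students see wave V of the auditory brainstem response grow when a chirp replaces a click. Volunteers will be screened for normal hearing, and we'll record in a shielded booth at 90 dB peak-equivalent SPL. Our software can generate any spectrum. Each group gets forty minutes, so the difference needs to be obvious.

Best answer: Mains hum ruins many practicals, but your booth should take care of that.

You are free to weight the inputs that you'll be spreading out in time, and it seems natural to favour those needing most correction. Yet an input boosted enough to drive its neighbours' receivers becomes part of their response. Give it a different arrival time, and they may respond less.

In the ear, those inputs are the low frequencies, and the shared receiver is the base. A chirp probably puts the base's off-frequency and on-frequency responses out of step. With bass-heavy sounds, your class could see a slight difference and decide that travel time hardly matters.

Loud chirps reduce basal contributions even while aligning them. Tilting towards the bass increases that reduction and leaves the percentage apical gain about where it was, so pink gives a poorer wave-V benefit than white, although the evidence is still limited. Generate a white click, then a chirp of identical magnitude spectrum and energy that compensates a delay of 4.54 × f^(−0.436) ms, with f in kHz. Have students compare wave V, since wave I will gain less.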